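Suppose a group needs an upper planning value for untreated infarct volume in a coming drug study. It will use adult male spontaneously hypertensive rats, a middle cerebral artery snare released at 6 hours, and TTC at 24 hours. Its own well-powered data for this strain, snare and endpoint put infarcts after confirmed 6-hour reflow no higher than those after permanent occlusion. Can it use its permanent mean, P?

Write the released mean as V = P − S + E, assuming that tissue spared by reflow, S, and any measured enlargement from reflow, E, simply add. P is a ceiling whenever E does not exceed S. In hypertensive rats, this holds through 4 hours but can fail at 6, when V reaches about 1.5P. Labs differ, so each should check its own model. This group's data already provide that check under matching conditions: V ≤ P, and hence E ≤ S. Use P as the upper value, and proceed with the usual vehicle controls released at the same time.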